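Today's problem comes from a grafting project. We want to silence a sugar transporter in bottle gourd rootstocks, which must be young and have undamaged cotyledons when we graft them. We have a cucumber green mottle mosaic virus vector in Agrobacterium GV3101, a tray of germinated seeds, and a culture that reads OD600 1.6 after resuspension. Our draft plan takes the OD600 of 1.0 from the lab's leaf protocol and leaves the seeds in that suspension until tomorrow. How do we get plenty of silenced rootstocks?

The number to change is that 1.0. It suits a brief leaf infiltration, but when germinated seeds sit in bacteria for many hours, silencing often peaks at a much lower density. In bottle gourd, keeping the leaf density could cost you roughly three quarters of your silenced plants. Overload may stress the seedlings or provoke defences, although the cause is unproven. So start at 0.4.

First, grow the bacteria with antibiotics at 28°C for about 24 hours. Second, resuspend them in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. Third, dilute. Your stock volume is the final volume times 0.4, divided by the stock OD600. For 40 mL from our stock, that means 10 mL of stock and 30 mL of buffer. Fourth, soak the germinated seeds for one day and sow them. Leave out vacuum, wounding, surfactant and antioxidants such as cysteine, because the plain soak can be enough. Fifth, score true-leaf bleaching at about three weeks in a parallel batch given a phytoene desaturase, or PDS, construct.

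How firmly should you trust 0.4? The evidence for that exact optimum is thin, so check it in your own cultivar before trying anything harsher. Soak replicate batches at 0.2, 0.4, 0.6, 0.8 and 1.0, holding the time constant. Record survival, and pick the density that yields the most usable silenced seedlings per seed treated. Repeat this whenever you change host or delivery method.

You also need empty-vector controls at each density, since a long, heavy inoculation can itself produce something resembling bleaching. Finally, counting white plants tells you how often silencing happened, but says little about its strength. For that, measure the transporter transcript by RT-qPCR in the relevant tissue at grafting age.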